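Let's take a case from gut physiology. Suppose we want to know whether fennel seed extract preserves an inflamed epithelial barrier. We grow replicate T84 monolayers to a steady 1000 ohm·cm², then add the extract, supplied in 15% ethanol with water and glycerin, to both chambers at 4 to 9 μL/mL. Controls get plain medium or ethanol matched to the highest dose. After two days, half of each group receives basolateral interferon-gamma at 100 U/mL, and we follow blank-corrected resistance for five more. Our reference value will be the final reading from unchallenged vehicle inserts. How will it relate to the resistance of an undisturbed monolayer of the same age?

We first ask whether a week in ethanol could injure the cells, since dead cells would leave leaks and lower our reference value. The 15% figure describes the stock, however. At the highest dose we add 9 μL per mL, a dilution of about 110-fold, giving roughly 0.14% ethanol by volume, or 23 mM. Ethanol generally needs to reach around a percent or more to disrupt these barriers appreciably, and outright killing takes more still. We are well below that, and the ethanol does not build up over the week, since any medium change only restores the starting level and evaporation lowers it. Our plain-medium inserts will show the comparison directly.

These inserts receive no interferon-gamma, and mature T84 monolayers with routine feeding can hold their resistance for another seven days. We therefore expect the final vehicle reading to be essentially the same as that of an undisturbed monolayer of the same age, around 1000 ohm·cm², allowing for ordinary drift and variation between inserts.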